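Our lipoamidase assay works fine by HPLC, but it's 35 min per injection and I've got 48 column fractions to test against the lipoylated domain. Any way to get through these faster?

I'd screen the fractions by native gel shift and keep the HPLC for the best few. Removing the lipoyl group restores a positive charge on the lysine, so the apo form of a typical acidic lipoyl domain runs more slowly. You could read all 48 in an afternoon, instead of spending 28 hours on injections.

1. Set up 10 to 20 µL reactions in PCR strips, using your usual buffer, about 2 µg of domain and 1 to 2 µL of each fraction. Keeping that volume small limits band distortion from column salt.
2. Choose an incubation time that gives roughly half conversion with the column load. If everything goes to completion, you won't be able to locate the peak.
3. Chill the reactions, add native loading buffer and load promptly on 20% Tris-glycine gels, without SDS or heating. Four 15-well gels will hold everything, including untreated substrate, a load-treated control and an apo standard on each.
4. Run until the dye reaches the bottom and stain with a rapid Coomassie stain.
5. Confirm the best three or four fractions by HPLC before pooling, because proteolysis can also shift or remove the band.

Run the controls first to check that your two forms separate.

If you'd rather stay with the validated assay, combine small aliquots into eight pools of six consecutive fractions, then test the members of the active pools. That usually means 14 to 20 injections, which is one night on an autosampler. Incubate the pools longer to allow for dilution, and quench everything before queuing it. A short, steep gradient around the two peaks may also bring each run down to about 10 minutes.

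For repeated purifications, an anti-lipoic acid dot blot handles 96 samples at once, although loss of signal is poor at revealing weak activity.

Whichever you use, keep the fractions cold and include the load, flow-through and wash, in case the enzyme never bound.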